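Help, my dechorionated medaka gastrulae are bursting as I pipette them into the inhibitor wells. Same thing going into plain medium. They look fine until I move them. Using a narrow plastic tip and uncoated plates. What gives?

Your tip is the likeliest culprit. A medaka egg is over a millimetre across, and without its chorion the yolk tears with very little shear. Switch to a fire-polished glass pipette with an opening of about 2 to 3 mm, rinsed in medium. A plastic transfer pipette also works if its mouth is wide and smooth.

The next suspect is air, since surface tension rips naked embryos apart instantly. Fill the wells first, keep the embryo well inside the liquid column, submerge the tip and let it sink out. Bare plastic also grabs the yolk, so coat the dishes and wells with a thin layer of 1% agarose in medium. Pre-equilibrate that with inhibitor so it doesn't dilute your dose.

Watch a few spare embryos go through under the dissecting scope. Bursting inside the tip means shear, at the surface means air, and after landing means sticking.

If they still break with gentle handling, shorten the pronase and hatching enzyme treatments, remove each embryo as soon as it is free and rinse well in balanced salt solution. Gastrulae are particularly delicate until epiboly covers the yolk, so your fallback is to dechorionate earlier, settle them in their final wells and add the inhibitor as a 2x solution down the wall.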